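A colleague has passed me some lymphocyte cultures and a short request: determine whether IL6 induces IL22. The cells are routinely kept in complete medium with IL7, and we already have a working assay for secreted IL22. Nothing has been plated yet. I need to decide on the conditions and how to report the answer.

I should wash the cells and test IL6 both with and without their maintenance IL7. A survival factor can also be a costimulus, doing little alone yet magnifying another signal. Keeping its concentration equal everywhere would leave that magnification in my baseline-corrected result.

Using IL7-free medium throughout, I will add IL7 back to one of two matching sets. Each gets an IL6 series of 0, 1, 10 and 50 ng/ml and separate wells with a known inducer. The intermediate concentrations matter because a saturated response has no room to rise.

The following day, I will measure IL22, subtract each set's baseline and compare the gains, both per well and per viable cell. Extra gain with IL7 across independent cultures supports synergy, provided the deprived cells remain healthy and answer the known inducer. If they need some IL7, my conclusion must say it was present.

Support for this interaction extends only to a mouse cell line, so I won't assume it. Nor will one negative day exclude a slower effect.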